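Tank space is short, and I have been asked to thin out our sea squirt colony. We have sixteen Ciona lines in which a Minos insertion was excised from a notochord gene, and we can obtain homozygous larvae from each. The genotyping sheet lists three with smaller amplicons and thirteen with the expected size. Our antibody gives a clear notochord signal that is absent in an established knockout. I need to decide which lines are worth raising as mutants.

Culling those thirteen is tempting, but their amplicons cannot reveal tiny or faraway lesions. Minos can leave completely, sparing every exon, in a line that nonetheless lacks detectable protein. The evidence is one Drosophila allele, so I need to look for myself in Ciona. I will stain larvae from all sixteen alongside wild-type and knockout larvae before culling any or naming a control. Repeatedly faint lines get crossed to the knockout. Where complementation fails, I will keep the line and sequence the full locus, introns included, against its parental chromosome.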